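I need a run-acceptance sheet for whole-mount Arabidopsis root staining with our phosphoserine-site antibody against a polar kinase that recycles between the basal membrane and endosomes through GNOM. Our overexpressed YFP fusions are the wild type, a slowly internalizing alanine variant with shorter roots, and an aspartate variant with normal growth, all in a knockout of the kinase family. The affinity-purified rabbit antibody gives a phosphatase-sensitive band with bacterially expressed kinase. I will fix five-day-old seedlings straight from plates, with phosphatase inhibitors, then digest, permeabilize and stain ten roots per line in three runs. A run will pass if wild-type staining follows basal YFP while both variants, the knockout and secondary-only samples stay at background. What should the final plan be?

My pass rule assumes that the phosphorylated kinase sits wherever most of the YFP sits. The variants suggest otherwise. Alanine slows internalization and shortens roots, while aspartate supports normal growth, so phosphorylation may help the kinase leave the membrane. The phosphorylated form could then be brief, scarce or mostly internal. Untreated roots might show little basal staining with a perfectly good antibody, while a strong copy of the YFP pattern could reflect recognition of unphosphorylated protein. This is an inference, but it makes basal overlap an unsafe requirement.

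The aspartate line is also an uncertain negative. The charge that lets it substitute for phosphoserine in the plant might let it bind the antibody. Conversely, either substitution could destroy the epitope regardless of phosphate, so blank variants establish only dependence on the site. The phosphatase-sensitive bacterial band supports phosphate recognition, but says nothing about how much of that form a root contains.

Wall-digesting enzymes can carry phosphatase and protease activity, although prior fixation and the inhibitors should limit the damage. Permeabilization could strip a peripheral membrane protein, but I would see that as lost basal YFP. The knockout and secondary-only samples cover unrelated binding. Overexpression might distort the distribution, yet it affects all three fusions and helps detection. My main gap is a condition in which the phosphorylated form should build up. Blocking GNOM with brefeldin A should trap internalized kinase, though it might still be dephosphorylated quickly.

I will keep the protocol and add matched brefeldin A and solvent treatments for every line, starting with 25 µM for 30 minutes and confirming that wild-type YFP moves inward. The sheet will pass a run when wild-type staining in either condition overlaps YFP in any compartment and exceeds the matching alanine, knockout and secondary-only samples, which must stay at background. Basal enrichment and aspartate staining will be recorded as results. If wild type is blank in both conditions, the run is inconclusive and cannot show that the site is unphosphorylated.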